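Something that a reagent cannot reach can look absent or unresponsive. A chemical aimed at the inner face of a cell's transporter protein may seem only partly inhibitory, even in excess. Once enough detergent opens the membrane, inhibition can become complete.

Similarly, cells separated by a fine filter may seem unable to exchange lipid, although unfiltered culture fluid carries it between them. Possibly the lipid travels in packages too big for the pores.

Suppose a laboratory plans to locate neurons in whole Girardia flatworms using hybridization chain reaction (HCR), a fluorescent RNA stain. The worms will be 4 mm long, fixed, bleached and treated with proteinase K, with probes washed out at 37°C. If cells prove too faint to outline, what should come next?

The stain must cross layers of tissue, which could hold it back as the membrane and filter do. Inner neurons would then go unrecorded, however plentiful the probe. But more detergent is no universal answer: an SDS soak doesn't help in the related Schmidtea mediterranea.

In that species, proteinase K deepens labeling with little brightening. DEEP-Clear S1 solution achieves both, probably by loosening tissue, and needs no added digestion. Try it after bleaching, for 30 minutes at 37°C, beside digested and untreated Girardia, and compare deep optical slices. Also try room-temperature probe washes, worth about triple the signal in Schmidtea, checking specificity in tissue lacking the transcript. Mount in glycerol, because Scale S4 medium extinguishes the stain.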